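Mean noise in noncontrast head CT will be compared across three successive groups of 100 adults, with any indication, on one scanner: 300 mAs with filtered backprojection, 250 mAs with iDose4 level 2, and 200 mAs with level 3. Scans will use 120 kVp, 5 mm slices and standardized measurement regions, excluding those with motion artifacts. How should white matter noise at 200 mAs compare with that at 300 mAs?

We have two effects pulling in opposite directions, so let's size each. Quantum noise varies with the inverse square root of exposure. Dropping from 300 to 200 mAs multiplies it by the square root of 1.5, or about 1.22, if reconstruction stays the same. But we also switch to iDose4 level 3, which nominally leaves roughly 0.78 of the filtered backprojection noise. Multiplying gives about 0.95. If the reduction in real heads is a little smaller, say 15 to 20%, we get roughly 0.98 to 1.04.

Could the skull starve the detector of photons, so that electronic noise breaks our square-root rule? That would require very low transmitted counts. An adult head at 120 kVp and 200 mAs is ordinarily well clear of that regime, especially at the levels where we measure cerebral white matter, so any departure should be small.

We should also consider that the groups are successive and include any indication. Head size affects noise, and oedema or small-vessel disease can add tissue variation to a region's standard deviation. To shift a mean of 100 patients by 10 to 20%, though, we would need a large systematic change in the people being scanned. Adult heads vary fairly little in size, the scanner and measurement regions are the same, and scans with motion are excluded. A shift of a few percent is more plausible, enough to change which group is fractionally quieter without changing the overall picture.

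We should expect white matter noise at 200 mAs with level 3 to be about the same as at 300 mAs with filtered backprojection, perhaps slightly lower and probably within roughly 10%. For illustration, a control value of 4.0 HU would correspond to around 3.8 to 4.2 HU. The reconstruction approximately cancels the noise penalty of using a third less dose.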